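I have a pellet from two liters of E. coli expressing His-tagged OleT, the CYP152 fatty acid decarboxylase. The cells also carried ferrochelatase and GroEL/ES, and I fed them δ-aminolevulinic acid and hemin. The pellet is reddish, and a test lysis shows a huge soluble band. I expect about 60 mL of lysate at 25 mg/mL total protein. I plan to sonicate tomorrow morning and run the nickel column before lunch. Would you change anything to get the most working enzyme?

A huge band and a red pellet arise when cells make plenty of P450 and put heme into at least some of it. Even with your supplements, around half may remain empty, and nickel resin captures both forms. Much of the empty fraction can be filled in the lysate, so postpone the column by a day.

1. Sonicate in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0. Spin, add polyethylenimine to 0.1% (v/v), and spin again.
2. Measure total protein and weigh out 0.02 times that mass of hemin. Your expected 1,500 mg would need 30 mg.
3. I suggest dissolving it freshly in dilute NaOH, stirring it in dropwise, and checking the pH.
4. Incubate for 16 hours, ideally rocking at 4 °C under foil.
5. Spin, bind to Ni-NTA, wash with 50 mM imidazole, elute with 250 mM, and desalt. The columns remove surplus hemin.

Expect roughly 75% occupancy and half again as much holoenzyme. Experience across CYP152 enzymes is limited, so purify an untreated aliquot too, and compare heme per protein and total activity.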